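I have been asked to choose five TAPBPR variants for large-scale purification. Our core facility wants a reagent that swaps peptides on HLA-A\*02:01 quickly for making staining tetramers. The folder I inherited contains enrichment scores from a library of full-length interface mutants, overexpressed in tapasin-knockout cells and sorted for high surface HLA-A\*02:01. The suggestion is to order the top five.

My reagent must work on folded MHC-I, but did this sort demand that? The library kept the native transmembrane domain and tail. In that form TN6 also rescues, although it cannot bind the folded molecule, presumably because it still assists nascent chains. I could end up purifying five good chaperones that edit poorly.

I need to move the library onto the HLA-G transmembrane domain so it reaches the surface. First I will test wild type and TN6 with both anchors, calculating (TN6 − vector)/(wild type − vector) and checking total and surface TAPBPR. I expect a high native score and a chimeric score around zero. That expectation comes from just one cell line, so I will stop if chimeric TN6 rescues.

Then I will sort again, favoring mutation-tolerant positions and substitutions that enrich more in the chimera. The inherited scores supply that comparison.

Before scaling up, I will make small ectodomain batches, follow peptide loading by polarization, and fit single exponentials. The steepest slopes of rate against TAPBPR concentration will decide my five.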